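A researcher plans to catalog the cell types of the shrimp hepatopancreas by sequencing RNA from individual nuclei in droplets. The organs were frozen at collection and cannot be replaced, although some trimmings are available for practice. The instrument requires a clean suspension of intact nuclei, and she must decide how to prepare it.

Question 1. Why is the standard five to ten minutes of mincing in buffer with 0.03% Tween-20 a poor choice here?

Answer. Detergent is meant to open cells, but this tissue already sheds its nuclei when thawed in buffer. The Tween therefore acts on unprotected nuclei and can degrade them beyond use.

Question 2. What should she do instead?

Answer. She should omit both detergent and any lysis incubation. She thaws 10–50 mg in 1 mL of salt-Tris buffer with 0.01% BSA on ice, minces for a minute, and pipettes for half a minute each with a P1000 and a P200. Straining at 40 µm and then 20 µm removes debris that could clog the instrument. She then washes the nuclei, collecting them at 500 g for five minutes at 4°C.

Question 3. How can she tell whether the treatment suits her samples?

Answer. The evidence is only qualitative, so she should stain nuclei from the trimmings first. Smooth, free nuclei indicate success, blebbing calls for gentler handling, and only trapped nuclei justify more disruption.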